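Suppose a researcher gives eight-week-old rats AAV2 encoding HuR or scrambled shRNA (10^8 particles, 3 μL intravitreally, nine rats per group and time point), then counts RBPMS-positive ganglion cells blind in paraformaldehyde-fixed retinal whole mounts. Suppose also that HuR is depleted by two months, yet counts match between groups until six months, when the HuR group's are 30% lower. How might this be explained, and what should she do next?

The likeliest explanation is that ganglion cells need HuR for long-term maintenance, so its loss causes a slow degeneration that takes months to appear as missing cells. She should next examine what goes wrong between depletion and death.

HuR binds many messenger RNAs and regulates their stability and translation, including those involved in stress responses and survival. Neurons with reduced HuR may cope for a time through residual protein and related neuronal Hu proteins while damage accumulates. A cell count misses this stage, because a struggling cell still counts as one cell.

Could the injection, the virus or months of hairpin expression have killed the cells instead? The scrambled group had the same injection, capsid, dose and duration, and is the same age, so those shared burdens cannot explain a 30% deficit relative to it. The dose of 10^8 particles is also low for a rat eye, making general vector or hairpin overload unlikely.

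At about two, four and six months, she should measure ganglion cell function by pattern electroretinography, examine optic nerve axons, and stain for oxidative damage and apoptosis. Sequencing RNA from ganglion cells at two months, before their numbers change, would identify candidate HuR targets, and restoring shRNA-resistant HuR would confirm specificity and test whether the decline can be halted. If the explanation is right, molecular changes and declining function should precede the fall in cell number.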